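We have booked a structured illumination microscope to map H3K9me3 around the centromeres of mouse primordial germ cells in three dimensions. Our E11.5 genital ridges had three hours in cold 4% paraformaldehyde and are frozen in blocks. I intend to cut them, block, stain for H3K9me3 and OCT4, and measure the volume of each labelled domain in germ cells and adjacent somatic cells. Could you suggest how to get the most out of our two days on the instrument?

Your most important decision comes before the microscope: fix the sections again on the slide. With routine fixation alone, E11.5 germ cells can look nearly devoid of pericentric H3K9me3 while adjacent somatic cells stain well. Better resolution cannot recover that signal, and your domain volumes would shrink artificially.

Thaw the slides, wash off the embedding medium in PBS, and post-fix for 30 minutes at 37 °C, for which 4% paraformaldehyde is a reasonable choice. Rinse, block and stain without heat retrieval. The support for this is limited and qualitative, so also image a neighbouring section post-fixed for only ten minutes at room temperature to see how much fixation matters.

Hold acquisition settings constant, and record mean intensity across nuclei and within DAPI-dense regions. Germ cell pericentromeres cluster less, so smaller domains alone do not demonstrate loss.

Reserve some instrument time for drying-down nuclear spreads from fresh gonads, which stain more consistently. Use them to confirm intensity differences, since spreading alters volumes. Expect H3K9me3 to persist, somewhat reduced.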